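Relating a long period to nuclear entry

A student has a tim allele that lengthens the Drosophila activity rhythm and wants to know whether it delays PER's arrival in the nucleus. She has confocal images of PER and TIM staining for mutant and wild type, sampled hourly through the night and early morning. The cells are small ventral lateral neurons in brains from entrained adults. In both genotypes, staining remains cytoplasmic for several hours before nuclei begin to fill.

The natural first move is to plot nuclear staining against time and compare genotypes, and here that is correct. In cultured S2 cells, a shortage of importin α1 can mimic a clock delay, so those experiments call for wells with and without added full-length importin. These images, however, show pacemaker neurons from flies, where importin supply does not appear to limit period. Score them blind, keep nuclear and uniform staining separate, and compare onset and plateau using brains as replicates. A reproducibly later rise supports delayed entry in the mutant.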